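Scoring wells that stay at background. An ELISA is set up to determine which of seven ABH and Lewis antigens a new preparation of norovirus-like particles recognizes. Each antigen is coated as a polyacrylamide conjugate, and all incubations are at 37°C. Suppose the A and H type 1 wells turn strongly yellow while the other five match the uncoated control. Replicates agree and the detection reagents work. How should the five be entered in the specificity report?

Retest the five as human serum albumin (HSA) conjugates, then repeat the remaining negatives on both carriers with incubations at 4°C. Agreeing replicates and positive neighbours show that the assay runs, but they do not show that a blank antigen is unrecognized. With particles of one canine norovirus strain, Lewis b can bind on HSA and read negative on polyacrylamide. The same particles, in a few experiments, bind H types 2 and 3 weakly in the cold although negative at 37°C. For another preparation, assume neither that the carriers are equivalent nor that HSA is superior.

Run the two carriers side by side at 1 μg per well, including unrelated glycans on each. If those stay blank, accept a signal seen on only one carrier. Expect to recover an occasional ligand, with other antigens staying negative. Compare the resulting pattern with binding to phenotyped saliva coated at 1:1,000.

Enter each hit with its conjugate and temperature. Enter each persistent blank as "no binding detected with HSA or polyacrylamide conjugates at 37°C or 4°C".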